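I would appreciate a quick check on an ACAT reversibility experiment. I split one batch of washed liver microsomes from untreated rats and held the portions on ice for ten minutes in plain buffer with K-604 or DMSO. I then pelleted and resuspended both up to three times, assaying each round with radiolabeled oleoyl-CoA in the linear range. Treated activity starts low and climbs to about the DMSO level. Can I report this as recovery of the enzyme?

Yes, report it as recovery, using the assay you already ran. Washout readings become misleading when ACAT is inhibited in living cells, which keep delivering cholesterol to the blocked enzyme and so fuel a later burst of esterification. Your drug met only isolated membranes on ice, with no cholesterol supply, so both portions have the same substrate pool. Reconstitution with excess cholesterol is unnecessary. Subtract blanks, divide by reaction time and recovered protein, and express each treated value as a percentage of the DMSO portion washed the same number of times.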